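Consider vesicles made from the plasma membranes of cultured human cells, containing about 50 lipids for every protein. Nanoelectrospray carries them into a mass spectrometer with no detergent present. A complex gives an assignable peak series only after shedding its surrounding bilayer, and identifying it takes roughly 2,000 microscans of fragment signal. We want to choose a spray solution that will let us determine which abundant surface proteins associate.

Supercharging helps disperse lipid, so the strength required should track lipid per protein. Liposome recipes use strong agents for ratios approaching 1,000. Here the burden is 50/1,000, or one twentieth, suggesting that a weak agent suffices. That same crowding encourages aggregation, while averaging demands uninterrupted spray. The additive must therefore also stabilize membranes, a need those recipes overlook. Ordinary glycerol satisfies both conditions, so include 5% (v/v) in 500 mM ammonium acetate with about 300 μg/mL protein. This argument is plausible but unproven. Test it by comparing resolved complexes and spray lifetime with and without glycerol, changing nothing else.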